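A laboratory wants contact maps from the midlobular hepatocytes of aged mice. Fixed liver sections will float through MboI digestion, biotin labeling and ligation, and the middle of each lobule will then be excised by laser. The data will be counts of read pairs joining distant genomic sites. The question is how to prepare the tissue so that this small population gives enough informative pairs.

Most people would begin with sections near 100 µm, which hold more cells and seldom tear. Consider, however, where a pair comes from. Two neighboring sites must both be cut, filled in and joined. If each is cut independently with probability p, the chance that both are available is p². Halving p therefore leaves a quarter as many chances for that junction.

Next, p depends on thickness, and MboI digestion becomes poor beyond roughly 10 µm. Hindered diffusion is a plausible but unproven reason. Extra thickness thus adds largely uncut DNA. Since p also depends on the enzyme, success with micrococcal nuclease cannot establish it for MboI.

It follows that we should section at 8–10 µm and find strength elsewhere. Fixing in 1% paraformaldehyde at 17°C for 4 h provides enough to endure an hour of 1.2% SDS at 65°C. Slicing divides nuclei, so N cell equivalents require about 2N profiles.

The 10 µm figure is empirical and thinly supported. Confirm it by comparing MboI smears across thicknesses on a gel.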